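A system described as off often retains some activity, which abundance, time or a sensitive readout can turn into a large effect.

Plant cells given a hormone-responsive luciferase plasmid, for example, make the light-producing enzyme even without hormone. After a night's rest they glow brightly but show little induction, probably because stored enzyme swamps the newly made supply.

In fruit flies, the repressor Gal80 is used to exempt certain neurons from the activator Gal4. With some pairings of lines, those neurons still express a Gal4-driven marker, probably because repressor is in short supply. In neither case is the nominally quiet state a true zero.

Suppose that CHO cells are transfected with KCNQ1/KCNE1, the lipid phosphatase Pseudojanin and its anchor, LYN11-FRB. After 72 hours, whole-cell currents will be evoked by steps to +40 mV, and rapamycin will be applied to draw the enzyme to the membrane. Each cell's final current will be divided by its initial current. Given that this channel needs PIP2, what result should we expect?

Predicting a steep fall assumes that the treatment begins when the drug arrives. But a catalyst that is merely kept at a distance may meet its substrate many times in three days. Cytosolic location is a partial barrier, like scarce Gal80, and the incubation gives the consequences time to build, like the overnight rest. Here, however, the baseline would sink. We might see a tiny initial current and an unimpressive response, and wrongly infer that PIP2 hardly matters.

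Pseudojanin is active throughout, and with its anchor it can almost abolish KCNQ1/KCNE1 current before rapamycin. Not every laboratory finds this, so measure it. Record 10–25 fluorescent cells per group, with active or dead enzyme plus anchor, two minutes after break-in and regardless of current size. Divide currents by capacitance, then calculate basal inhibition as 1 − (mean active density / mean dead density). Take the ratios at face value only if this is near zero.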